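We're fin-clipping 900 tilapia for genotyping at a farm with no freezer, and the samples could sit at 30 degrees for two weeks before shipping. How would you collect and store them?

I'd put each clip in 95 to 100% ethanol, which preserves DNA well for two weeks at 30 degrees. Use undenatured ethanol, and prefill 2 ml screw-cap tubes with O-rings to 1.5 ml. Two litres covers all 900, with another two for replacement.

Cut about 5 by 5 mm from the caudal fin, blot it and submerge it immediately. Keep at least ten volumes of ethanol to one of tissue, since oversized, wet clips are the usual cause of failure. Between fish, wipe the tools, dip them in 10% household bleach and rinse well in clean water.

Use ethanol-proof barcodes or pencilled slips, recording each against the fish's tag as you go. Replace the ethanol after a day or two, especially if it turns cloudy or yellow, and keep the boxes upright in the shade.

If ethanol is hard to buy or ship, since it counts as dangerous goods, dry the clips on filter paper in individual envelopes, sealed in a tub with plenty of indicating silica gel. Salt-saturated DMSO and EDTA buffer (DESS) is another good choice where humidity makes drying difficult.

Ask the genotyping lab about its preferred format before buying tubes, as 96-tube racks could save transferring 900 samples.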